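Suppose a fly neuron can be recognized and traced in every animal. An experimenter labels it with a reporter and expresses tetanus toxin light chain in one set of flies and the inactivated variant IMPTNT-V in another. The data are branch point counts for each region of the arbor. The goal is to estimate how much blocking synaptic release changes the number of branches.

Every count reflects the neuron's baseline branching, the effect of its construct, and variation between animals. Averaging reduces only the last of these.

Write the baseline mean as R and the active toxin's total effect as d, so the active mean is T = R + d. The inactivated variant can also affect branching, perhaps through leftover activity. Express its shift as a fraction f of d, so that I = R + fd.

It follows that T − I = (1 − f)d. When f is one fifth, the experimenter sees four fifths of the change. When f is one, she sees none, however many flies she traces. Two measured means cannot determine three unknowns.

A reporter-only genotype with the same driver and background supplies the missing mean. Now T − R estimates d, I − R estimates the hidden portion, and T − I estimates the remainder. Compute all three with confidence intervals, keeping dendrites and terminals apart.

Treat the hidden portion as negligible only when its interval excludes consequential values. Published support is confined to a single kind of neuron, so f must be found afresh for each cell studied.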